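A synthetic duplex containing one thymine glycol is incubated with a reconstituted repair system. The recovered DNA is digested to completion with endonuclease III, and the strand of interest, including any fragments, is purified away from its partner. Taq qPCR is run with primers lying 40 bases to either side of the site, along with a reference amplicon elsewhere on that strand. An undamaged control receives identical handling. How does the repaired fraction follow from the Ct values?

Start by asking which molecules can yield product. When thymine glycol remains in a continuous template, Taq sometimes copies through it, and a primer ending one nucleotide past the lesion helps suppress that signal. Here, endonuclease III has already cut each unrepaired strand at the lesion. Taq cannot cross a severed backbone, and no partner remains to template its restoration. The flanking primers are therefore appropriate.

Suppose that N molecules enter the reaction and a fraction r were repaired. The test amplicon has rN templates, while the reference has N.

With near-perfect doubling, Ct falls by one for every doubling of input. Thus ΔCt = Ct(test) − Ct(reference) = −log₂(r) + c, where c reflects fixed differences between the two assays.

The undamaged control has r = 1, so its ΔCt equals c. Subtraction leaves ΔΔCt = −log₂(r), and hence r = 2^(−ΔΔCt).

A two-cycle normalized delay would therefore mean that one quarter was repaired. Apply this standard calculation, with the usual dilution series for efficiency and the usual no-repair and no-template controls.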